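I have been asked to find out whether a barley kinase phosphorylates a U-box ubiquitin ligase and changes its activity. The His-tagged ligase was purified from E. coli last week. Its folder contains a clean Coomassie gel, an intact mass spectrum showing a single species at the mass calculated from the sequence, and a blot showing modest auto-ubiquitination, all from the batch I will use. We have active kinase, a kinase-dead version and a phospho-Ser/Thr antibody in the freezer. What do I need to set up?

My first concern is the starting state of the ligase. E. coli has Ser/Thr kinases, and a recombinant protein can apparently emerge with enough phosphate to fill target sites and support activity. With an uncharacterized batch, I would compare untreated, phosphatase-treated and rephosphorylated protein.

This batch, however, matches its calculated mass. Each phosphate would add about 80 Da, and there is no heavier species. A phosphatase would have nothing detectable to remove, so I will use the ligase as it is.

I will incubate equal portions with active or dead kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Then I will divide each ligase band's phospho-signal by its His signal and assay equal amounts for auto-ubiquitination, checking that ubiquitinated kinase is not adding to the ladder.

I can read the existing modest activity as that of unmodified ligase. If only active kinase raises both readouts, phosphorylation probably stimulates the enzyme, and I will map the sites next.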